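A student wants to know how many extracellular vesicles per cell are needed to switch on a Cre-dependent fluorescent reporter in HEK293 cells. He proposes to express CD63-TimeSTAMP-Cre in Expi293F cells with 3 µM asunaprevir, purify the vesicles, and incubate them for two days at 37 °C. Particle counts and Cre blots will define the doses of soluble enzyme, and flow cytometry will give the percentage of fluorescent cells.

Question 1. What would his doses actually contain?

They would contain Cre tethered to CD63, with almost none of the soluble enzyme he intends to test. Asunaprevir prevents cleavage during production, and purification does not restore it. These vesicles release no additional Cre over three days at either 22 or 37 °C. A dose calculated from total Cre would therefore greatly overstate the free enzyme, and a flat response could not tell him whether vesicles can deliver soluble Cre.

Question 2. How should he make and measure suitable vesicles?

Above all, he should exclude asunaprevir from transfection onward. That gives free Cre alongside some remaining fusion. If he can rebuild the plasmid, he should use a Synechocystis DnaB mini-intein with the C1A and S155D substitutions, which puts more free Cre into the vesicles. Neither linker cleaves completely or continues after isolation, so he should harvest at around 48 hours, purify, and omit the incubation.

He should then blot matched particle numbers, with a small drug-treated TimeSTAMP preparation marking the uncleaved band and an unanchored Cre preparation as a loading specificity control. Cre that resists added protease, but disappears when detergent is included, is inside the vesicles. Free Cre offered per cell equals free Cre per particle multiplied by particles added, divided by the number of cells.

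Question 3. How does he get from a loaded batch to a working dose?

He must test delivery in its own right. Intein-loaded Cre vesicles produce no recombination in HEK293 reporter cells by themselves, so with those he should add about 50 µM chloroquine, which aids endosomal escape and makes recombination detectable. Whether TimeSTAMP vesicles deliver is still unknown. For those, he should run a dilution series beside wells without vesicles. If cells respond, he should take the lowest dose that reaches his target percentage. If none respond, he should repeat the series with chloroquine as his first attempt.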